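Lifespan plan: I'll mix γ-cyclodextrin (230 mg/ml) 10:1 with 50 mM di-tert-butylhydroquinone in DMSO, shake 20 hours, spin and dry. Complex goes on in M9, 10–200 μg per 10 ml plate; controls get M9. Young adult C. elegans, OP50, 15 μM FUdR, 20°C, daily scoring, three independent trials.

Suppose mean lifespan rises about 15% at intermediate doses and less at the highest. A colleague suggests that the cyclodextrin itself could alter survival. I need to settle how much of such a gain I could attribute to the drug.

M9 controls leave drug and carrier changing together, so I want to know how much carrier the worms actually meet. Even if the powder were all γ-cyclodextrin, 200 µg in 10 mL is 20 µg/mL, or about 15 µM, and the intermediate doses are lower. It will start more concentrated at the surface, but dissolved cyclodextrin spreads through the agar early in a lifespan experiment.

Could it act as food? Complete digestion of the top dose would give roughly 0.12 mM glucose, well below the millimolar additions usually used to alter lifespan, and those tend to shorten it. It is also under 1% of the roughly 25 mg of peptone in a standard plate. I can't get a 15% gain from that.

Could it withhold cholesterol? Standard plates contain about 13 µM, so the amounts are comparable at the top dose. But γ-cyclodextrin binds cholesterol relatively poorly, and even the more effective β-cyclodextrins are used at millimolar levels to strip membranes. A few micromolar should leave most sterol available.

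I also wonder about DMSO surviving the drying. Even if all of it remained, it would be roughly a third of the material, giving under 0.001% in the plate. That is negligible.

The smaller gain at the highest dose doesn't particularly implicate the carrier. A compound that inhibits an essential calcium pump could readily help at moderate exposure and begin to harm at higher exposure.

So I'd attribute most, and probably essentially all, of the 15% gain to the drug delivered in this form. Your colleague's mechanism is unlikely at these amounts. A matched cyclodextrin-only arm at the best and highest doses would turn that estimate into a measurement, and I'd expect it to track the M9 controls. I'd report doses as mass of complex unless its drug content is assayed.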